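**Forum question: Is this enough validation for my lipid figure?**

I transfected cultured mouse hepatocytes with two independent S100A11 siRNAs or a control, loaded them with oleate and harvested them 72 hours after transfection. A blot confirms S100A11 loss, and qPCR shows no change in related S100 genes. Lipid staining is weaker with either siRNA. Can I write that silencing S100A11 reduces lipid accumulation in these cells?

**Best answer**

Checking relatives by qPCR is the standard approach, and its weakness is that a protein can fall while its mRNA holds steady. That matters when S100A11 is silenced for a month or more in mouse liver, where S100A10 protein can be partly lost. The loss could exaggerate a fibrosis benefit and conceal tumor protection. In that setting you would blot the treated livers and, if S100A10 fell, add mice with S100A10 knockdown alone. Labs disagree about whether losing it raises or lowers liver fat, and evidence for the secondary loss is thin, so each animal model needs its own check.

Your experiment, however, ends after three days in culture. Brief S100A11 silencing in cultured hepatocytes leaves S100A10 protein intact, and your claim concerns only those cells. You have confirmed target loss, and agreement between two siRNAs makes a sequence-specific off-target effect unlikely.

Go ahead with the validation you have. Quantify lipid per cell across independent preparations and, if the difference holds, report that acute S100A11 silencing reduces lipid accumulation in cultured hepatocytes.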